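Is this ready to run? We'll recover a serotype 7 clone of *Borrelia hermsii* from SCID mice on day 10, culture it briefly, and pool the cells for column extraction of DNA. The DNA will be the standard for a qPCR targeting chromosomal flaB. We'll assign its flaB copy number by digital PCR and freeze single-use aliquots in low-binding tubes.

Many people would query leftover mouse DNA, but it can't inflate a concentration assigned by counting flaB copies directly.

Your plan does resemble one that causes trouble, in which a clone is presumed to stay uniform because selection has been removed. Spontaneous changes go on regardless. With *B. hermsii*, you should expect day-10 cultures from SCID mice often to hold switched serotypes alongside the founder, and your pool may well do so.

To mislead you, though, those variants would have to differ in the thing you measure. Switching rewrites the vmp expression locus on a linear plasmid and leaves chromosomal flaB untouched. A copy of your target from a switched cell is identical to one from the founder, and both PCRs will count it the same way.

Go ahead as written. Collect on day 10, pool the cultures, and calibrate and aliquot the DNA as usual.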